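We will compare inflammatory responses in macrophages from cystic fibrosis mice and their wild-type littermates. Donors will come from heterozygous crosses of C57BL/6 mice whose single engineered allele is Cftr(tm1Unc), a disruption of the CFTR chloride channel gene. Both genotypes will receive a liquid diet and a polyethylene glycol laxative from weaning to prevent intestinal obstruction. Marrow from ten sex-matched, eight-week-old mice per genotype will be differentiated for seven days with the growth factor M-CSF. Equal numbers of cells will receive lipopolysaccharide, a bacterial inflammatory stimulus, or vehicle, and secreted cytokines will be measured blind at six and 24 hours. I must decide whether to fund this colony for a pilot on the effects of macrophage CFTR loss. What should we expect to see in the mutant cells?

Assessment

Mice homozygous for this allele lack functional CFTR and are prone to intestinal obstruction, poor growth and gut inflammation, so their marrow could carry effects of illness into the dish. Giving both genotypes the same diet and laxative removes a treatment difference and reduces the illness. Seven days of proliferation in M-CSF then replaces the donor environment and dilutes its mediators. Some epigenetic memory may persist, but probably too little to undermine a pilot.

The allele also brings neighboring DNA from the 129-derived stem cells in which it was made. Unlinked remnants, including the defective caspase-11 gene of 129 strains, segregate independently of Cftr and so fall evenly across littermates. The closely linked interval does follow the mutation, an ordinary limit of conventional knockouts that matters more for final proof of mechanism than for an initial comparison.

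During differentiation, one genotype might yield fewer cells and so appear to secrete less. Plating equal numbers removes that problem, while vehicle wells expose any baseline activation. Macrophages express little CFTR, but its loss is associated with prolonged signaling through TLR4, the lipopolysaccharide receptor, and weaker negative feedback. Cytokines accumulate in the medium, so a response that shuts down slowly should be visible across the two sampling times.

Finally, variation among donors could hide the difference. Ten mice per group gives about 80% power for a gap of 1.3 standard deviations. If donors vary by around 30%, that corresponds to an increase of roughly 40%, a reasonable sensitivity for this purpose.

The mutant cells should most likely look similar to wild type with vehicle and secrete moderately more inflammatory cytokines after lipopolysaccharide, particularly IL-6 and the chemokine CXCL1, with TNF probably higher as well. Confidence is fairly good for the direction and lower for the size, and individual mice will probably overlap between groups. The colony is worth funding for the pilot as designed.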